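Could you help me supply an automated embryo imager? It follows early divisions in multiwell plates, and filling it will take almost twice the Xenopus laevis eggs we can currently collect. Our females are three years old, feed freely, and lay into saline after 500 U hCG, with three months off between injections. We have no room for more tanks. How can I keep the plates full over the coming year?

With ethical approval, give each rested female another 500 U seven days after the first, then rest her three months. She lays about as many eggs again, nearly doubling her output per cycle, at the price of a higher but temporary corticosterone peak. Expect about two-thirds of the first week's cleavage proportion, though the repeat injection may not be to blame. Compare second clutches with rested females' clutches, using the same sperm. If they lag, try inseminating 1.5 times as many eggs, an untested allowance, and load your plates from both weeks.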